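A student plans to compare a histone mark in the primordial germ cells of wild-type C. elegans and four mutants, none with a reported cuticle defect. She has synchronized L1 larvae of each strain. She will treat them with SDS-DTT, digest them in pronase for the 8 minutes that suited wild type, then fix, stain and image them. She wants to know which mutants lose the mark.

**1. Why could this plan mislead her?**

Strains with apparently normal cuticles can need very different digestion times. Some are ready in 7 minutes, others need 15–30, and an occasional strain resists even 30. At 8 minutes, a slow strain may exclude antibody and seem to lack the mark. Extending everyone's time risks disintegrating the fast strains.

**2. How should she decide when to stop?**

She should judge each tube separately. While digesting similar-sized pellets in 100 µL of 15 mg/mL pronase E at room temperature, she passes each through a 25-gauge needle a few times per minute. Every few minutes, she examines 1–2 µL under a dissecting microscope. As soon as fragments and dustlike single cells increase, she adds 900 µL L-15 with fetal bovine serum, records the time, washes and fixes.

**3. When is a dark germ cell informative?**

It is informative when its tube reached that endpoint and neighboring somatic nuclei stain. If the larvae were still intact at 30 minutes, absent staining counts as a technical failure.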